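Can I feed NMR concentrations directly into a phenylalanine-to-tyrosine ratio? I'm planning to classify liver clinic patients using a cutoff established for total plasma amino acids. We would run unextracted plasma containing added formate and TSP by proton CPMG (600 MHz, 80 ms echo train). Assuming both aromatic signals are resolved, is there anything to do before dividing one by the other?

Correct each concentration before dividing: total = visible × (0.567 × B + 0.9984). B is the peak's full width at half height in Hz, less its width in a matched, well-shimmed, protein-free standard, less the shim difference (sample formate width minus standard formate width).

Protein broadens and suppresses peaks unequally, so you can't count on the losses cancelling. Phenylalanine can read a third low. Quantify against formate, as albumin drains TSP's signal too. Expect each corrected value within about 10% of its total, and apply your cutoff only to the corrected ratio.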